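A stopwatch set by the quickest performer cannot distinguish those who will finish late from those who will never finish.

Researchers meet this with morpholinos, synthetic molecules that alter how RNA is spliced. In flat cell cultures the effect peaks within days. In mature lab-grown retina it can grow for weeks, possibly because the molecules enter slowly and linger, so an early test rejects useful ones.

They meet it again in slices of rat brain, which acquire the ability to weaken synapses over the hours after cutting. Aged slices take longer, perhaps because of changes in resting calcium. Even when both ages are tested equally early, the older tissue shows a deficit that later fades. Identical timing, in other words, does not guarantee a fair test of capacity.

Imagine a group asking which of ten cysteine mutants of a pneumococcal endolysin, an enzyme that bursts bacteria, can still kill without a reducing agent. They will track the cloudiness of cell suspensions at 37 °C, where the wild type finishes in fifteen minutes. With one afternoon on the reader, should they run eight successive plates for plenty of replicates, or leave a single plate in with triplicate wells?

Eight plates would allow about half an hour each. That suits the wild type, as early tests suit flat cultures and younger slices, but it could deliver a very precise and false verdict that the mutants are inactive.

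The single plate is better. Endolysin lysis can follow an S-shaped curve, in which an impaired variant lags for over an hour, then acts rapidly and kills about as well as wild type. The timing varies between enzymes, so the group should record for at least three hours, and longer if curves have not flattened, using equal doses and enzyme-free controls. For each mutant they should report two numbers, the lag before lysis and the maximal rate once it begins.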